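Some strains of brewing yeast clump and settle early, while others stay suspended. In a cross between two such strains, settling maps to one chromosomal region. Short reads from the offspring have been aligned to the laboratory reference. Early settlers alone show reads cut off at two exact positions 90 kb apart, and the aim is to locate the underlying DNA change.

Ordinarily both positions would be called breakpoints, but that assumes the reads originated there. Consider DNA absent from the reference that contains a short repeat. Its reads can align to another copy. Matching ends where that copy ends, so clipping is sharp. Only carriers supply these reads, so clipping follows the trait. An intact site can therefore mimic a broken one.

To distinguish them, sequence long amplicons across every candidate in both genotypes. Then insert the recovered allele into the reference and remap. If it explains everything, the reads return to their source and every cluster disappears.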